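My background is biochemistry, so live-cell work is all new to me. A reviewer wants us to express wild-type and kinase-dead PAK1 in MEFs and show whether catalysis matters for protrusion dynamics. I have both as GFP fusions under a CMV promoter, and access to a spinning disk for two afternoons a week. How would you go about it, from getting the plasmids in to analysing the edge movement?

I'd electroporate, image only dim cells and analyse kymographs. Include a PI3K inhibitor control, because kinase-dead PAK1 may accumulate as a scaffold and drive PI3K-dependent actin waves, which you could mistake for a need for catalysis. Results differ between labs, so check your MEFs for raised phospho-AKT and cortactin rings.

1. Two days before imaging, electroporate about a million MEFs with 2 to 5 µg of endotoxin-free plasmid, including GFP alone as a control. Cotransfect membrane-targeted mCherry to mark the edge. Lipofection works, though less efficiently.
2. Three to four hours before imaging, replate sparsely on glass-bottom dishes coated with 10 µg/ml fibronectin. Add vehicle or 10 µM LY294002 for the last hour.
3. Image at 37°C with CO2 and focus lock, prewarming the microscope for an hour. Use 60x, low laser power and 100 to 200 ms exposures every 5 seconds for 10 minutes. Blebbing or retraction suggests too much light.
4. Collect 10 to 15 isolated cells per condition, matched for GFP intensity, in each of three independent transfections. Run all constructs each session, and use your first afternoon as a pilot.
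5. In Fiji, draw three or four kymograph lines per cell perpendicular to the edge, blinded. Measure protrusion speed, duration and frequency, averaging per cell and then per experiment. ADAPT is useful for whole-edge maps.

A kinase-dead defect that survives verified PI3K suppression supports a need for catalysis, while one that disappears suggests excess signalling. The comparison only works if wild-type cells still protrude in LY294002.

Blot for expression and PAK1 phospho-Ser144. Since kinase-dead PAK1 can also act as a dominant negative, a stronger test is rescue after depleting endogenous PAK1, using siRNA against the untranslated region and keeping the PI3K control. If CMV expression is too high, switch to inducible lentivirus.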